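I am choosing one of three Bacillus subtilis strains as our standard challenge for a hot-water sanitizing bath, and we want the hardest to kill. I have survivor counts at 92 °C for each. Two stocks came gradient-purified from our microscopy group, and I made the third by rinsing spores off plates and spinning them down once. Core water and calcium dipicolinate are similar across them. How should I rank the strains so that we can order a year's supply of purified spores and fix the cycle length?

Survivor counts like yours arise from both the strain and the way its spores were cleaned. Lightly washed spores withstand wet heat longer than their purified counterparts, most noticeably after growth on plates, and core water, calcium dipicolinate and germination can all miss the difference. Your third strain could therefore rank first now and prove less resistant when it arrives purified.

Delay the order until you have comparable curves. Grow at least two independent harvests of each strain in the same format, and purify them all as your supplier would. Keep a lightly washed portion of each, because the effect has been examined in few strains and you cannot correct for it by calculation. Equalize counts, refrigeration and preheating.

Measure survival at 92 °C in the bath liquid. Rank the purified stocks by the time needed to reach your target reduction, read directly from the log-survival plots.

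Set the cycle from the slowest-dying preparation that the bath must handle, including the lightly washed portions if unpurified spores are relevant. Allow for heating lag and batch differences, then verify with that preparation at the coldest position. Measure the purchased lot too before adopting it.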